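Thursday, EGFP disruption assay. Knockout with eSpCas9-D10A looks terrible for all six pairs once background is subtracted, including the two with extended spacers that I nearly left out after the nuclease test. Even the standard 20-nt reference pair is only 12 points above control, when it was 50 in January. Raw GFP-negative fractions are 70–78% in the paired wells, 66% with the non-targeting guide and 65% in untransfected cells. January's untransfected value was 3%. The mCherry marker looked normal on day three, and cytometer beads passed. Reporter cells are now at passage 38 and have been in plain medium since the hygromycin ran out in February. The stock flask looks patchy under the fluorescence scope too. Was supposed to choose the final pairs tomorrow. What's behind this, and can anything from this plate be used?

The reporter has most likely been silenced or lost since the hygromycin ran out. Untransfected cells have gone from 3% to 65% negative, and the patchy flask confirms that the problem is in the cells. Normal mCherry and beads argue against delivery or the cytometer.

The editing may be respectable. With only 34% of cells green in the non-targeting control, simple subtraction understates it, so I should use (sample minus 66) divided by 34. The reference pair's 12 points becomes about 35%, against about 52% in January, and the plate spans roughly 12 to 35%.

That supports activity for the better pairs, but I can't choose finalists from it. The correction triples the noise, and the lowest wells are only four points above control. The extended spacers stay in too. Guides that cut poorly with eSpCas9 nuclease can work well in a pair with its D10A nickase, so I'll judge them on the repeat.

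My next steps are these:

- I'll order hygromycin and thaw an early vial tomorrow, restore the usual selection once the cells recover, and confirm about 95% or more are green before banking and transfecting.
- If there is no good vial, I'll sort the brightest cells, expand them under selection and check that they stay green. Hygromycin alone may leave resistant, dark cells.
- I'll put a spare well of the current stock under selection and test for mycoplasma. If the dark cells die, reselection gives me a backup stock.
- I'll repeat all six pairs in triplicate with untransfected, non-targeting and single-guide controls, keeping January's readout day. The reference should return to around 50%.

If today's files still show mCherry, gating on it may sharpen the provisional ranking, provided I gate the control identically. The final choice needs to move by two to three weeks. If something must go forward tomorrow, I'll take the reference and the best two other pairs regardless of spacer length, breaking ties by predicted off-targets.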